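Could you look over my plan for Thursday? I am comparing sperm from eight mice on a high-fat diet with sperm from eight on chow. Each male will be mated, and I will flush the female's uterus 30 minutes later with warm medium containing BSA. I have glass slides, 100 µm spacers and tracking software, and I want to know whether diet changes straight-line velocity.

Change your chamber surface first. Expect roughly three quarters of freshly ejaculated mouse sperm to stick to glass by their heads, even with BSA. They keep beating, so software can mistake them for slow swimmers.

Dip warm, clean slides and coverslips in molten 0.5–1% agarose, drain, dry and rehydrate with 37°C medium. This coating needs validation, so split a fresh uterine flush between coated and bare chambers. Look for about 10% attachment or less with undiminished beating. Then compare diets using unattached tracks, and report each male's attached fraction.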